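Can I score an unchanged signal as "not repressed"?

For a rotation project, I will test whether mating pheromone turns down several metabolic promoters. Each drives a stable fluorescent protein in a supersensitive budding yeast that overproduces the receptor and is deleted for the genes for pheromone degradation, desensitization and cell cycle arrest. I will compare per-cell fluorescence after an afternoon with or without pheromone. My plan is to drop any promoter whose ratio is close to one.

Your supersensitive host changes what a ratio of one means. In that kind of strain, pheromone raises reporter per cell up to about fourfold even from constitutive promoters, probably by altering cell size and shape. A repressed promoter can read as unchanged, or even slightly induced, so your rule risks discarding the very promoters you want.

Put the same fluorescent protein under a constitutive promoter in the same host. Run it beside your candidates and a nonfluorescent strain, in triplicate, at your dose and time. Collect side scatter along with fluorescence, and subtract autofluorescence separately for treated and untreated samples.

If the constitutive strain does not brighten, your rule can stand. If it does, try computing fluorescence/SSC-A for each cell and recalculating treated over untreated. Use those values if the control now sits near one, and otherwise try dividing each candidate's raw ratio by the control's. Report the raw figures too.

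Keep any promoter that stays flat while the control rises, and test it for repression by measuring reporter mRNA.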